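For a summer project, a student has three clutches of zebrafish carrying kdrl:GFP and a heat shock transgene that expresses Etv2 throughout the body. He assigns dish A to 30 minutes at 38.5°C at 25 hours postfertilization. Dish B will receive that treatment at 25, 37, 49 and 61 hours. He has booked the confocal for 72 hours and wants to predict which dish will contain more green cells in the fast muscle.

Question 1. What should he expect in each dish?

Dish A should show many ectopic green cells, and dish B almost none, probably with faint intersomitic vessels and cardiac edema. It seems logical that more activator would sustain its target, but Etv2 normally peaks at specification and then falls. Reinducing it can wipe out the first response, and the later shocks come after fibers stop being recruitable at about 30 hours.

Question 2. How can he establish what causes a difference?

He should add a two-shock dish and heat siblings without inducible Etv2 on every schedule. Healthy four-shock siblings would exclude heat alone. The evidence is qualitative and the mechanism unsettled, so he should follow individual fibers, stain for apoptosis and image again later to separate death from delay.

Question 3. Would the same prediction hold for human cultures?

He cannot assume so, because those cells can convert while ETV2 remains on for days. He should include continuous induction, both with and without withdrawal, and measure early and mature endothelial markers.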